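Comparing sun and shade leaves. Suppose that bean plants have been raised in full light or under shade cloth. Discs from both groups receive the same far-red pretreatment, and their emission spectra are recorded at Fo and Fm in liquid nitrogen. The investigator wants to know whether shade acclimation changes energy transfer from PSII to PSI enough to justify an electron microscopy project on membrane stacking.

The tempting comparison uses R/R690, where R is Fv/Fm at a convenient far-red wavelength. This quotient actually equals S + γ(1 − S), where S is the spillover fraction of PSI fluorescence and γ is the share of Fm emitted directly by PSII. A modest γ can inflate the answer by a third or more. Groups that differ only in relative PSII brightness can therefore seem to differ in transfer.

Longer wavelengths offer no escape, because the PSI band declines faster than the PSII tail beneath it. Plot R from 730 to 780 nm separately for each group, and work at the bottom of the resulting valley. It is expected near 750 nm, although that position is established for only a few flowering plants.

Then use each group's Fm spectrum to fit R = γ·R690 + (1 − γ)·RI, with γ = (a + bλ)/Fm. The unknowns are a, b and PSI's own Fv/Fm, RI. Recover S as (R/R690 − γ)/(1 − γ).

A difference is persuasive grounds for microscopy if it survives varying each group's γ independently from 0 to 0.20.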